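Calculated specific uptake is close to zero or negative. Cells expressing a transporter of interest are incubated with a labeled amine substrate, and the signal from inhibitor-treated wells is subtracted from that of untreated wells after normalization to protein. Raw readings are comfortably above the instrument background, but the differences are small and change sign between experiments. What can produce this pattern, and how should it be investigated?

Most likely, you are subtracting two large, nearly equal signals dominated by binding, passive entry or endogenous uptake, so noise determines the sign. Alternatively, the inhibitor may be ineffective in your cells, the transporter inactive or mislocalized, or the incubation long enough to reach equilibrium. Normalization can also create negative values if inhibitor-treated wells lose protein while label stays bound to the plastic.

Run one plate comparing expressing and empty-vector cells, each with vehicle, fresh inhibitor, excess unlabeled substrate (at least 100-fold and well above Km, if tolerated) and a 4 °C condition. Use four replicates, include cell-free wells with and without inhibitor, and inspect raw signal and protein separately.

High cell-free or cold readings indicate binding, so use three rapid, ice-cold washes containing unlabeled substrate. If competition works but the inhibitor does not, titrate or replace the inhibitor. For example, benzyl viologen can fail to block polyamine uptake driven by overexpressed ATP13A4, possibly because it acts on another step, so in that case use the competing substrate MGBG (10 µM, 30-minute pretreatment). Equal competable uptake in both lines suggests that endogenous transport dominates, so check your transporter's localization and its ion and pH requirements. Warm uptake that resists competition suggests diffusion or lysosomal trapping. If only normalized values change sign, look for cell loss or protein assay interference.

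Then run a 1 to 30 minute time course with substrate at or below Km, and work within the linear range. If no reproducible difference emerges, try a host with lower background or a validated radiolabeled substrate. Keep negative values when averaging, since zeroing them inflates uptake.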